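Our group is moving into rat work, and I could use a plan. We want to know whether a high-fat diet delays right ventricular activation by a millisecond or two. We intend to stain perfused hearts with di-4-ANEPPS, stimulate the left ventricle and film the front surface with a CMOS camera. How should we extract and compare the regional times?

Your target delay is the size of a known timing error. In left-paced mouse hearts mapped with di-8-ANEPPS and contact fibers, right ventricular upstrokes often have a slow second phase, and half-amplitude times there average about 2 ms late. For rats and cameras, treat this as a risk to check.

Use your fastest usable frame rate, inspect the upstrokes and mark two-phase regions. Time all pixels by both half amplitude and the Savitzky–Golay derivative peak, and report both. Where a small delay overlaps marked regions, confirm it with unipolar electrodes before blaming conduction.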